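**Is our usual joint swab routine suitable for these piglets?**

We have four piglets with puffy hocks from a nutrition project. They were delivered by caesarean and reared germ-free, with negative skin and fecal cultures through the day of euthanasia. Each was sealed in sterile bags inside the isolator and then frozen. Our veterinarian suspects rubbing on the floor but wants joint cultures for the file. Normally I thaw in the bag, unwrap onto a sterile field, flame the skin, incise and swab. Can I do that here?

**Best answer**

Yes, your routine suits these animals.

Flaming falls short with ordinary farm piglets that have been frozen and thawed. Their hair and skin folds hold plenty of bacteria, which may multiply during thawing, survive a few seconds of heat and follow the scalpel into the joint. That is when you need 70% alcohol before the flame, plus normal-looking joints to show how much skin flora still gets through.

Yours were germ-free to the end and were sealed up before leaving the isolator. They have no resident skin population to multiply or be dragged inward, so extra skin disinfection has nothing to remove. Carry on as you normally would:

1. Check that the bags are intact, and thaw the piglets in them in the refrigerator.
2. Unwrap one animal at a time onto the sterile field. Wear sterile gloves and keep the outside of the packaging away from the carcass.
3. Do the hocks before any other dissection.
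4. Flame the site for 2–4 seconds and open it with an unused sterile scalpel.
5. Pass the swab cleanly through the opening and rub the joint lining.
6. Put it in Amies medium and get it to the laboratory the same day.
7. Expose the whole joint, note what you see, and fix some tissue if the cause of the swelling is unclear.

Read the plates in the usual way, too. No growth would fit your veterinarian's suspicion, although it would not prove a mechanical cause. Look at whether the swelling lies in the joint itself or in the tissue over it. Any growth from a supposedly germ-free animal deserves follow-up, so have it identified, compare it with the lesions and tell the isolator manager. It could reflect either a handling slip or a late breach of the isolator.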